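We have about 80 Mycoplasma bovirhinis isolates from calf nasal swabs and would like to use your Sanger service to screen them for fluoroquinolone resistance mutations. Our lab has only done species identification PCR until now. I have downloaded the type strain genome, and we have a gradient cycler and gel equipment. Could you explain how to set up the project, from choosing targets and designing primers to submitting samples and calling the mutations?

Target the quinolone resistance determining regions of gyrA, parC and parC′, a common divergent homolog that type strain primers can miss. Often only parC′ carries the Ser80 change.

1. Get parC′ from field genomes using tblastn. Locate GyrA 83 and 87 and ParC/ParC′ 80 and 84 by alignment with the E. coli proteins.
2. Design 400 to 600 bp products in Primer-BLAST, keeping primers 100 bases from these codons, conserved across strains but specific to each gene.
3. Using cloned cultures, run a 50 to 60 °C gradient, aiming for single bands. Either homolog may be absent, but repeat if both fail.
4. Clean up enzymatically and submit eight isolates in both directions before the rest. Typical concentrations are 10 to 20 ng/µL product and 5 µM primer, supplied separately.
5. Trim, align to each gene's reference and translate with genetic code 4, where TGA encodes tryptophan. Inspect double peaks.
6. Predict low susceptibility when GyrA Ser83 and either homolog's Ser80 are changed. The parC′ link is only an association, so compare with enrofloxacin MICs, adding gyrB and parE for unexplained resistance.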